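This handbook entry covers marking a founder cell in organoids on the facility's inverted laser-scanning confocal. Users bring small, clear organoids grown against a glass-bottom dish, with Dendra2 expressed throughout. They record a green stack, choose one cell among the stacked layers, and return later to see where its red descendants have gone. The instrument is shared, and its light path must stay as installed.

Dendra2 converts throughout a 405 nm beam's cone, whereas blue-primed, red-driven conversion concentrates at the focus, even without extra optics.

1. Fit an NA 1.30 objective and stay within 50 µm of the glass, which keeps the zone about 4–8 µm thick.
2. Enable 473 nm at 2–4 µW and 635 nm at 1–2 mW simultaneously, because the primed state lasts only milliseconds.
3. Scan inside the cell at about 2 µs per pixel, because slower scanning widens the zone.
4. Examine an orthogonal view, because these widths come from gels rather than organoids.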